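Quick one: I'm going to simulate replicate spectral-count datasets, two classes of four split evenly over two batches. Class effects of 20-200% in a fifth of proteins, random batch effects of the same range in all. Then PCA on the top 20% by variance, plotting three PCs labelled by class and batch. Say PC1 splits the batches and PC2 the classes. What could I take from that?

My first thought is whether dropping 80% of the proteins could discard the batch signal. For that, batch effects would have to sit mainly in the low-variance proteins. Here they touch every protein and add to its variance, so the filter tends to keep the strongly affected ones. With raw counts it also favours abundant proteins, but those carry batch effects too. A batch split on PC1 would itself show that the signal survived.

I also wonder whether class could be mistaken for batch. With two samples of each class in each batch, though, the factors are orthogonal and can fall on separate components. Their order makes sense, since effects of similar size reach five times as many proteins for batch as for class, although filtering may narrow that gap.

I would take the plot as showing that batch is the largest source of variation among the retained proteins, with the class signal still recoverable on a separate axis. PC3 is probably mostly noise. Filtered PCA thus reveals both planted effects, and I would include batch as a term when testing class differences. The ordering reflects your simulation settings, so it needn't hold for weaker batch effects or confounded designs.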